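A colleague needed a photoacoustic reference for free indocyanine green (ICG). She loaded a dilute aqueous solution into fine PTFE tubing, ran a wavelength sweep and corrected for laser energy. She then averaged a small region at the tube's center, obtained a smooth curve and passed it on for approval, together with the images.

The curve should not be approved yet, because it may describe dye on the plastic. PTFE takes up ICG from water, and the bound dye appears to aggregate. Near 25 μM, expect a maximum about 20 nm beyond the cuvette's and a relatively stronger short-wavelength band. Other conditions are poorly characterized, so she must check her own. Sampling the center is no protection, as wall signal can blur inward.

Her first task is to open the cross-sections and look for a bright rim. She should then repeat the scan with water, copper sulfate and nickel sulfate in matching tubes, after equalizing the absorbers' peak absorbances and recording their cuvette spectra. Filled sulfate discs would rule out an imaging explanation for the rim.

Each region should enclose the wall. After background subtraction, she should divide every spectrum by S_copper(λ)/A_copper(λ), the ratio of copper's signal to its absorbance. Agreement between nickel and its cuvette spectrum validates that calibration.

If ICG alone is rimmed and shifted, the curve cannot represent free dye. She should test different tubing against the same checks.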